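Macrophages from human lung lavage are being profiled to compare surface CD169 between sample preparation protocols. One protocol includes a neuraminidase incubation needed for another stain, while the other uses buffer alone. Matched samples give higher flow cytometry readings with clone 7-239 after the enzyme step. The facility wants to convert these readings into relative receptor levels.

Estimate relative receptor levels with clone 7D2, staining separate aliquots from both protocols, and treat 7-239 as sensitive to accessibility. The reason follows from how the signal forms.

Write the median above background as F = kNa, where k is brightness per labeled receptor, N is receptor number and a is the share that antibody occupies. At fixed settings, k cancels between protocols:

R = F(enzyme)/F(buffer) = [N(enzyme)/N(buffer)] × [a(enzyme)/a(buffer)].

Reading R as abundance requires a to stay constant. For 7-239, nanomolar binding does not ensure this. Sialic acids on the same membrane mask the receptor, and cleaving them increases a even when N is fixed. For 7D2, a changes only slightly, although both clones block ligand binding. It follows that:

R(7D2) ≈ N(enzyme)/N(buffer).

Dividing R(7-239) by R(7D2) cancels N and leaves an uncalibrated measure of unmasking.

The steadiness of 7D2 rests on sparse evidence from engineered cells. Validate it in these macrophages against surface biotinylation and immunoblotting, especially if both antibodies brighten markedly.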